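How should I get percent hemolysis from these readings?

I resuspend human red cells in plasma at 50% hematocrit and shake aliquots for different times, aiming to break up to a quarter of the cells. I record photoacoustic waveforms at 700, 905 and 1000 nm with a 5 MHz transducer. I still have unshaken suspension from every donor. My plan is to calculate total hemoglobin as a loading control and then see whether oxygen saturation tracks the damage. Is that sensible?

Your loading control is actually your readout, and dividing by it would erase the effect. All the hemoglobin stays in the tube, yet in concentrated suspensions the near-infrared signal falls as cells break. Expect apparent hemoglobin to lose about a fifth when a fifth of the cells are lysed. Reduced scattering may be responsible, though that is unsettled. Saturation depends on an amplitude ratio, so it barely moves.

Here is what to do.

1. Spin some of each donor's unshaken suspension to get its hematocrit, H0.
2. Fully lyse another portion, clarify it, and mix it with intact suspension to make standards covering 0–30% lysis. Assay their total hemoglobin independently, since any discarded with the debris would also lower the signal.
3. Measure the reference, standards and shaken aliquots in identical geometry. Divide the peak-to-peak amplitudes by incident fluence and gain.
4. Use 700 and 905 nm for lysis. At each wavelength, write P = εHb·a + εHbO2·b with the appropriate extinction coefficients, and solve for a and b.
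5. Calculate T = a + b. With T0 from that donor's reference, the lysed fraction is 1 − T/T0 and intact hematocrit is H0·T/T0.
6. Fit estimated against known lysis for the standards, and correct your aliquots with that curve. Raw estimates can run ten points high near the top of the range.

Spun and estimated hematocrit should agree within about 10% up to roughly 15% lysis. Run replicates to find your detection limit, because a few percent lysis will probably disappear in the scatter, while 20% should be clear. If you also want saturation, calculate b/T from 700 and 1000 nm and verify it separately, as it can read 10–20 points below spectrophotometry.

The supporting evidence is narrow and entirely in vitro, so let your own standards decide how far to trust it.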